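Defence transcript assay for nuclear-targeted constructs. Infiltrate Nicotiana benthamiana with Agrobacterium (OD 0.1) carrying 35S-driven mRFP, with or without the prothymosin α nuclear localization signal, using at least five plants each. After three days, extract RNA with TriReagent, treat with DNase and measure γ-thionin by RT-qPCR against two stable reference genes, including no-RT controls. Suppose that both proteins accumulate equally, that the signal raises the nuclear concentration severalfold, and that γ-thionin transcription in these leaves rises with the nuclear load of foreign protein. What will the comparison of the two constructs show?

If this experiment gave a misleading answer despite stable reference genes and clean no-RT controls, the fault would probably lie in the biology of the comparison, which those controls do not examine. One candidate is that Agrobacterium and infiltration induce γ-thionin so strongly that no further response is visible. Both groups receive the same modest inoculum, however, and are sampled three days after wounding. Masking would require a nearly saturated response, whereas transcription in these leaves is taken to rise with nuclear load.

A second candidate is that untagged mRFP, at about 27 kDa, diffuses through nuclear pores, so the control also has foreign protein in its nuclei. This would erase the contrast only if the two nuclear concentrations were similar. Here they differ severalfold at equal total accumulation, so passive entry merely raises the baseline.

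The third possibility is that induction reflects a peculiarity of mRFP and is wrongly generalised. Both constructs contain the same amount of the same reporter, so any effect independent of location cancels. An effect specific to nuclear mRFP would not cancel, but the stated dependence is on foreign protein load, and even such specificity would leave the direction of this comparison unchanged. An unrelated cargo would be useful for extending the claim later, but is not needed to interpret these two constructs.

The comparison should therefore show more γ-thionin mRNA with the nuclear-targeted mRFP than with the untargeted version, seen as a lower Cq relative to the two reference genes. The control will probably have a measurable basal level. The fold increase cannot be calculated from the information given, because transcription need not be proportional to nuclear concentration, but each doubling will correspond to about one cycle with efficient primers. The assay is suitable as described, and the increase can be attributed to nuclear targeting of the protein.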